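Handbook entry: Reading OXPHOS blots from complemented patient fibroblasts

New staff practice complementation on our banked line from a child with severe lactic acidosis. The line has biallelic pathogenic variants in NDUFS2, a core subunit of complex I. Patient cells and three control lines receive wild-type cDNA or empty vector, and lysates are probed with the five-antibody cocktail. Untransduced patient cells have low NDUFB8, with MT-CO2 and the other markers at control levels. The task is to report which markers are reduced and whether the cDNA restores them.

A cocktail blot samples one subunit from each complex. Subunits that fail to assemble are often degraded, so each band serves as a rough measure of its complex's abundance.

That shortcut can fail in fibroblasts with a mitoribosomal defect, where MT-CO2 may persist despite complex IV deficiency. Such lines need COX4 blotting and enzyme assays before complex IV is called spared. Here the established lesion lies in complex I itself and does not involve the mitochondrial translation machinery. Low NDUFB8 alone is the expected pattern, and the standard cocktail procedure answers the question.

1. Harvest all cultures at similar passage and confluence, because growth conditions influence mitochondrial protein content. Prepare three independent sets to show how much the result varies.

2. Load equal amounts of protein, keeping patient and control samples for both vectors on one gel so that they share a transfer. Follow the supplier's heating instructions, since boiling can aggregate hydrophobic subunits.

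3. Image a total protein stain, then probe with the cocktail. Use unsaturated exposures, because saturated control bands make a deficit look smaller.

4. Subtract background and divide each band by its lane's total protein signal to correct for uneven loading.

5. Divide each patient value by the mean of the controls given the same vector. This separates the effect of the cDNA from that of transduction.

6. Score a marker as reduced when it lies reproducibly below the control range. Score rescue when the NDUFB8 ratio rises with the cDNA and stays low with empty vector. Recovery may be incomplete if some cells do not express the construct.

7. If the other four bands remain within the control range, report a selective reduction of the complex I marker and state how far it recovered. Record MT-CO2 as preserved. This exercise needs no additional complex IV work.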